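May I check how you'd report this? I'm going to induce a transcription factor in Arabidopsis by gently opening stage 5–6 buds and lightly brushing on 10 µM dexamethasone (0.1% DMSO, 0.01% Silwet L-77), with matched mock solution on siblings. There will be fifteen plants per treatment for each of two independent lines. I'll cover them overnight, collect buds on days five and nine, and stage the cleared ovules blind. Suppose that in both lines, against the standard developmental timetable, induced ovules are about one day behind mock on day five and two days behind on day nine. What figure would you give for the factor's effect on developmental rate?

I first ask whether the treatment itself could cost two days. DMSO, Silwet and handling are matched, leaving dexamethasone. Roughly a microlitre delivers only 4 ng, plants lack a glucocorticoid receptor of their own, and 10 µM is normally well tolerated by Arabidopsis. A delay this large from the steroid is unlikely, though treating plants without the inducible factor would confirm that.

Then I check the clocks. Ovules appear roughly three days after stage 5–6, and I don't know exactly when the factor starts acting, so the interval between harvests gives the cleanest rate. Mock flowers should only be approaching opening on day nine, so staging shouldn't have hit a ceiling. A single dose could fade, but the widening gap shows that the effect continues beyond day five.

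Induced buds make about four days' progress in five and seven in nine, or 80% and 78% of the mock rate. Between harvests, their ovules advance three days in four, or 75%. Those figures agree within staging precision.

I'd report that induction slows ovule development by roughly a quarter between days five and nine, to about 0.75 times the mock rate in both lines, and give the one-day and two-day lags alongside.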